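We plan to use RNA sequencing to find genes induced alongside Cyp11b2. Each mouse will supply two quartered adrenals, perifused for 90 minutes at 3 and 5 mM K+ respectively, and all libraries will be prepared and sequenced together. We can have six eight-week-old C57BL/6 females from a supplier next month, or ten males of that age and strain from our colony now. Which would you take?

Batch effects are the standard fear with sequencing, but processing everything together deals with that.

Your options differ in the type of donor as well as the number. Extra replicates help only if the response is present, and a response shared by living animals may persist in isolated tissue from only some of them.

Here, female fragments roughly double their Cyp11b2 mRNA, while male fragments, on limited evidence and for no known reason, show no rise. Other genes might move in males, but you'd be paying for twenty libraries that lack the very induction whose companions you want.

Wait for the females. Follow the working method in giving them food with under 0.02% potassium the night before, although whether that matters is untested. Before making libraries, run qPCR on a little RNA from each pair, and proceed if normalized Cyp11b2 comes up about one cycle earlier, on average, in the stimulated glands.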